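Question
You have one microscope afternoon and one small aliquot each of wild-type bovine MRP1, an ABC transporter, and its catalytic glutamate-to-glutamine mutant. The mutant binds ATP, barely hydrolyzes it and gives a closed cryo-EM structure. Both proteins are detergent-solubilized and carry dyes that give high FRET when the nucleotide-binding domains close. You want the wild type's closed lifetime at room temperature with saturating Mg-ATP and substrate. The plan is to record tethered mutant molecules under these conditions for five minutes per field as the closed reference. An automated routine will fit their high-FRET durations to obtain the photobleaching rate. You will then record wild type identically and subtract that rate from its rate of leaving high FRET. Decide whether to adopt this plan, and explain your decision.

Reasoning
The subtraction works if wild type leaves high FRET by either opening or bleaching, while the mutant leaves only by bleaching. Independent rates add, so the arithmetic is fine. The same dyes, buffer and illumination should also give similar bleaching in both proteins, and saturating ATP should keep the mutant mostly closed.

But does mostly closed mean that each closure lasts a long time? A protein that opens every half minute and quickly shuts again would give a closed cryo-EM structure too. The structure tells us which state is populated, without telling us how often molecules leave it. Nor does slow hydrolysis settle things, since the domains could separate without hydrolyzing ATP, especially over five minutes in detergent.

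Suppose that happens. The routine ends a high-FRET dwell at either an opening or a bleach, and their combined rate still gives a tidy exponential. Nothing in the fit would warn us. We would then subtract real opening from the wild type. For illustration, with bleaching at 0.01 per second, wild-type opening at 0.04 and mutant opening at 0.03, we would report 100 seconds for a true lifetime of 25. If both opened equally fast, we would conclude that wild type never opens.

The error would be small if wild type opened much faster than the mutant, but that is the unknown we came to measure. Can the recordings separate the two exits? An opened molecule retains a working acceptor and can return to high FRET, whereas a bleached acceptor stays dark even when excited directly. That distinction costs no extra protein.

I wouldn't adopt the plan as written. I can't say that the mutant opens appreciably, but I am confident this analysis couldn't tell us. Record wild type first, with brief, interleaved pulses of direct acceptor excitation. Count a drop in FRET as opening only when both dyes remain active, and treat dwells ended by bleaching or the movie's end as censored. Any remaining time can go to the mutant, whose closed lifetime deserves its own measurement.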